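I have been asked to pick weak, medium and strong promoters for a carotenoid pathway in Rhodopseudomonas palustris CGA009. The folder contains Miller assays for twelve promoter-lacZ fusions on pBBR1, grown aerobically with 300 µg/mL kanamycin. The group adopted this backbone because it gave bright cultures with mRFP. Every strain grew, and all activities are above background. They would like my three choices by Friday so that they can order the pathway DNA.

These activities only rank promoters if the strains carry similar amounts of plasmid, and the bright mRFP cultures cannot assure me of that. In CGA009, a kanamycin pBBR1 vector that holds well with mRFP can fall below one copy per chromosome with lacZ. The culture still grows and gives signal. Slow, incomplete killing may explain this, although that is unproven.

I will rebuild one fusion with gentamicin resistance and grow both versions at 300 µg/mL of their respective drugs. From mid-exponential total DNA, I will quantify the marker and chromosomal dxs by qPCR, using standard curves with 90–110% efficiency. Marker copies divided by dxs copies gives copy number, and anything below one means poor maintenance. Alongside, I will time how quickly each drug arrests wild type, then plate without drug and allow ten days for survivors.

If kanamycin fails, I will remeasure the series under gentamicin before choosing. The evidence for that default rests on few replicates, and the pathway is yet another cargo, so its plasmid gets its own copy number check.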